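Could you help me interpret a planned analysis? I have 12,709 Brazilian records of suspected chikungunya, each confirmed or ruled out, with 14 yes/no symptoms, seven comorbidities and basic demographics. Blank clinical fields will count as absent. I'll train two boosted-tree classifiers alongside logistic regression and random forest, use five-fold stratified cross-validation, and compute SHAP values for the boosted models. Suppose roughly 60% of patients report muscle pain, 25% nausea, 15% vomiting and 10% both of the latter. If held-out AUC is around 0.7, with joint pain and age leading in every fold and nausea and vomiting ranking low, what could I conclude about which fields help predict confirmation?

I first wonder whether nausea and vomiting could be hiding each other. Importance rankings are easiest to read when predictors vary fairly independently, whereas near-duplicates can split their credit. Here, the frequencies give a correlation of about 0.40 and a pairwise variance inflation of only 1.2. Roughly 1,900 patients have nausea alone and 640 have vomiting alone, which is plenty for separating their contributions. I would worry at a correlation nearer 0.8 or 0.9. Muscle pain could overlap with joint pain, but the leading position of joint pain would then have survived any sharing of credit.

I also notice that these classifiers treat each entry as an actual observation, while surveillance blanks can mean that nobody asked. Counting them as absent could dilute a symptom's signal. To overturn the ranking, blanks would have to conceal many true positives or differ substantially by outcome. I can't size that without the blank counts, but it mainly limits claims about true symptoms, and the question concerns recorded fields.

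I would conclude that recorded joint pain and age are the most useful predictors of confirmation in these models, while nausea and vomiting add little given the other fields. Their overlap is too modest to explain away their low ranks. Because mean absolute SHAP also reflects prevalence, I wouldn't dismiss a rare comorbidity for the few patients who have it. An AUC around 0.7 indicates modest discrimination among suspected cases, insufficient to replace testing, and the ranking says nothing about causation.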